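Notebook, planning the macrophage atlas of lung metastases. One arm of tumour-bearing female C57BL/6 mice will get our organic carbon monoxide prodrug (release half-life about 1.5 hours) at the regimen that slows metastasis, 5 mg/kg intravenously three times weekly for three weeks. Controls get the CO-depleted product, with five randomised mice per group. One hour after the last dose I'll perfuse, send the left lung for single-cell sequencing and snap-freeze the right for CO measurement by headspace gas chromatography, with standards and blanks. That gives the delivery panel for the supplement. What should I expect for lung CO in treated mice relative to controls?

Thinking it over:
My instinct is to expect a clear rise, since the regimen works and I am sampling while release is under way. I should put numbers on that. Assuming a molecular weight around 500 and one CO per molecule, a 20 gram mouse receives about 200 nanomoles. After one hour, a little over a third has been released, roughly 75 nanomoles.

That gas meets around 13 micromoles of haem in circulating haemoglobin, so even perfect retention would add only about 0.6 percentage points of carboxyhaemoglobin. Mice exhale CO quickly, probably halving that increment. Haemoglobin will capture most of what remains in the body, and I then wash the blood out of the lung. Tissue haem proteins may keep some, but I would expect a small addition to an endogenous background of a few picomoles per milligram. Differences in residual blood and tumour burden could easily hide it with five animals per group.

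Three weeks of dosing will not build a reservoir, because doses are at least two days apart and both release and exhalation take hours at most. Induced haem oxygenase could raise endogenous production, but I have no reason to expect a large change, and smaller metastases might push the other way.

The more credible route to a high reading is intact prodrug. Nearly two thirds has yet to react at harvest, and any retained in lung could release CO after thawing in the sealed vial. Spread evenly without clearance, it would amount to about six picomoles per milligram. Clearance should cut that considerably, but the depleted control and ordinary blanks would not reveal the contribution.

I expect treated lungs to overlap controls, with at most a small, probably nonsignificant increase, and I am moderately confident of that. A flat result would not mean delivery failed, so I will not rest the delivery claim on this panel. If a clear rise appears, I will run control lung spiked with prodrug through the same workup before calling it CO released in vivo.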